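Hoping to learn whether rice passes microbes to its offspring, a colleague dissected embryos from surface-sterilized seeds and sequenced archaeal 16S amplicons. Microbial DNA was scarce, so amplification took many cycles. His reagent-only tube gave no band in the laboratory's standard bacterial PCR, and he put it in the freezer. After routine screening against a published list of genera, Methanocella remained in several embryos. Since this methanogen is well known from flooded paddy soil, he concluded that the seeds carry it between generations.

Neither of his checks tested the methanogen's origin. A bacteria-specific PCR cannot clear archaea, and a tube with no band can still yield sequences. Published contaminant lists share the blind spot, having grown mainly out of bacterial surveys, yet extraction blanks can yield methanogens too. With so little microbial DNA in an embryo, a trace introduced at the bench could look like a plausible paddy organism.

He should thaw the blank and sequence it with the archaeal primers, together with a no-template control and a mock dissection using the same tools and rinses. He should then compare exact Methanocella variants in the unscreened data, considering both read counts and the number of tubes containing each. Any overlap calls for a check on spillover from strongly positive embryos.

Variants that recur in embryos, stay out of controls and reappear in independent extractions probably come from the seeds, although inheritance would need further evidence. Variants equally evident in controls are possible contaminants. Too little is known about methanogens in blanks to predict which outcome he will get.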